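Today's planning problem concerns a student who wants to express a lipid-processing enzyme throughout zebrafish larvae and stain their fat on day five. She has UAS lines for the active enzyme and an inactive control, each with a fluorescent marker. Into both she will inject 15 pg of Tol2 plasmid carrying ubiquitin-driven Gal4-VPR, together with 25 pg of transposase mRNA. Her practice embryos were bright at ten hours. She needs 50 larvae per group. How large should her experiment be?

You may be tempted to say a hundred eggs each. But she should expect virtually none to reach day five, and a thousand would hardly help. Gal4-VPR, made everywhere and continuously, kills at this dose. Attach the same VPR to QF's DNA-binding domain and most embryos live. That implicates Gal4's DNA-binding domain, though we do not know the mechanism, and neither brightness nor binding motifs would have warned her.

Her first move, then, is to adopt QF-VPR and QUAS, for the enzyme and the control alike. Were she committed to Gal4, she could test restricted or inducible expression, or much smaller doses, with no assurance of a safe ubiquitous one. Injected mRNA would serve only an earlier endpoint.

Next comes a pilot, because this ranking has a narrow base, essentially one laboratory. Trust the direction and measure the threshold. She injects 1, 3, 7.5 and 15 pg, about a hundred embryos each from three clutches, and sorts them into normal, deformed and dead through day five. Does she include transposase? Yes, because without it a lethal driver can seem innocent.

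She also needs two controls: transposase on its own, and a frameshifted driver with transposase. When both are harmless, she can attribute toxicity to the expressed protein.

Only now does she calculate. Eggs required equal larvae required divided by the healthy, marker-positive share of those injected. Suppose that share is a third. Fifty larvae then take 150 eggs, so she injects perhaps 180 per group. A share close to zero sends her back to the design, since whatever survives probably expresses very little.

Should she later want a permanent line, she should choose a tissue-specific or heat-shock promoter, starting the latter with hour-long 37°C shocks from day two. QF-VPR has its own upper limit, and ubiquitous lines may come out feeble. Lastly, she checks fluorescence and enzyme activity in survivors and offspring, because being alive does not prove that the driver works.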